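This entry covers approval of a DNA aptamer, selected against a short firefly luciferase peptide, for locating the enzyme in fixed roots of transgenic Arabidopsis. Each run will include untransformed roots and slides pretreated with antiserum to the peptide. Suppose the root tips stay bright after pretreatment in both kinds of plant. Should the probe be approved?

A stain can represent its target only where that target exists.

1. Check the genotype first. In target-bearing tissue, failed blocking would warrant keeping the aptamer and testing it on antibody-captured peptide, because antiserum can leave a site exposed, as it does on a PTEN peptide.
2. Score the signal in untransformed roots as off-target, because they contain no luciferase.
3. Skip the captured-peptide test, because no outcome could alter that score.
4. Withhold approval and choose another probe, because this one lights up roots regardless of the enzyme.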